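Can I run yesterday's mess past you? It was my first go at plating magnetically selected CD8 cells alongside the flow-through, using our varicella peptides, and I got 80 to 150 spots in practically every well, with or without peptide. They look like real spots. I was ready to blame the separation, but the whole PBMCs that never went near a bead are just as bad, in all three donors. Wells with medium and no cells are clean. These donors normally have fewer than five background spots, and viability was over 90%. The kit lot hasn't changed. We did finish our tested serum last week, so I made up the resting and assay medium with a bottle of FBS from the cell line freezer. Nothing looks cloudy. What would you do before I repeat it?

I'd replace the FBS first. It's the one new thing all the cells saw, and serum that grows cell lines well can still stimulate PBMCs, through endotoxin or other components, without looking cloudy.

Before separating again, run unstimulated PBMCs from one or two donors in the suspect medium alongside a borrowed, ELISPOT-tested serum or a serum-free medium such as CTL-Test or AIM V. Include a positive control for each. Use fresh vials and keep the media separate from thawing onward, since activation during the rest carries over.

If only the suspect FBS gives spots, remake everything containing it, then test and reserve a replacement lot. If both are high, check shared supplements and thawing reagents, including any nuclease.

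I wouldn't try to rescue yesterday's counts by subtracting that much background.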